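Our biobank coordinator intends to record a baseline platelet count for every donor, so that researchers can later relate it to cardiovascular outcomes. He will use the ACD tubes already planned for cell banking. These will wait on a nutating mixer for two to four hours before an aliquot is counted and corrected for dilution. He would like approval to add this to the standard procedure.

These tubes will spend hours moving without EDTA. Ordinary citrate loses roughly 30% of its platelet count after three hours of rotation. Whether ACD does likewise needs checking, since false lows would distort later risk estimates. Count ACD pairs from about ten donors fresh, mix one, keep the other upright and still, and recount at four hours. Require an average within about 4.5% of fresh, dropping the mixer if it fails and counting sooner if stillness also fails. Meanwhile, approve baseline counts from an added EDTA tube.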